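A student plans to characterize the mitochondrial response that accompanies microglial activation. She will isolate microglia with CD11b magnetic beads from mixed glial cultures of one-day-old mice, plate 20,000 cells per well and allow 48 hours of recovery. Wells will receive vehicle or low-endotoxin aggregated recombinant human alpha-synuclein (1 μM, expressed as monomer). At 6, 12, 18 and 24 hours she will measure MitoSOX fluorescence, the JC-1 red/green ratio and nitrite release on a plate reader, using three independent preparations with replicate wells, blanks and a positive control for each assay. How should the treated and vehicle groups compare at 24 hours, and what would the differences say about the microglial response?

Aggregated alpha-synuclein stimulates microglia through innate immune receptors, including TLR2. The resulting NF-κB signalling induces inflammatory genes, among them inducible nitric oxide synthase. The enzyme takes several hours to appear, after which its product, nitric oxide, accumulates in the medium as nitrite. Nitrite should therefore change little at 6 hours and be clearest at 18 to 24 hours.

Activation also alters mitochondria. Metabolism shifts towards glycolysis, nitric oxide inhibits respiration, and more electrons leak to oxygen to form superoxide, which oxidizes MitoSOX and increases its fluorescence. JC-1 forms red aggregates in well-polarized mitochondria and remains a green monomer at lower potential, so depolarization reduces the red/green ratio.

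Bacterial endotoxin in a recombinant protein could produce the same pattern, so the likely amount is worth estimating. A concentration of 1 μM alpha-synuclein is about 14 μg/mL. Assuming a low-endotoxin preparation contains around 1 EU/mg, it would contribute roughly 1 to 2 pg/mL of lipopolysaccharide, far below the nanogram-per-millilitre levels normally used to induce substantial nitrite release. Contamination is therefore an unlikely explanation. Both groups share the bead isolation and 48-hour recovery, while the blanks and positive controls establish that each assay responds. Replicate wells should be averaged so that the three preparations serve as the independent units.

At 24 hours, treated microglia should show higher MitoSOX fluorescence, a lower JC-1 red/green ratio and more nitrite than vehicle controls. Together, these differences would indicate that aggregated alpha-synuclein drives inflammatory activation accompanied by mitochondrial oxidative stress and a loss of membrane potential.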